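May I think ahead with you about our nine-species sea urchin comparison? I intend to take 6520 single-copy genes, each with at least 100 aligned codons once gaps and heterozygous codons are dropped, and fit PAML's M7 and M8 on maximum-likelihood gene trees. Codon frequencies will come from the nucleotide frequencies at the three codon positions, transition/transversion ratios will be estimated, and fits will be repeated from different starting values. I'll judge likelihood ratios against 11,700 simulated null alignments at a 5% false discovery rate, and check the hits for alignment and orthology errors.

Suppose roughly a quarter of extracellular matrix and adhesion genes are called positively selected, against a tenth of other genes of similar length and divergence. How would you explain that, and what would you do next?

I'd read that as a real, roughly 2.5-fold enrichment of positive selection among matrix and adhesion genes. My leading explanation would be conflict with pathogens, which bind and degrade exposed proteins and so keep favouring new variants. Gamete recognition could contribute too, although the scan can't identify the selective agent.

I do wonder about codon bias, since constraint on synonymous sites can lower dS and inflate dN/dS. But what would it take here? M8 needs a class of sites above one, so sites at, say, 0.3 would need their synonymous rate cut more than threefold, and that would have to happen preferentially in these genes. Selection on codon usage is generally weak, your position-specific frequencies absorb much of the compositional bias, and the comparison genes have similar divergence. I can see it moving a few borderline calls, but hardly an extra 15% of a whole category. Matching on length and divergence also makes a simple difference in power unlikely.

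Next I'd map the selected codons onto domains and structures, asking whether they cluster on exposed binding surfaces. Then I'd split the genes by expression. Hits concentrated in coelomocytes, gut and larval epithelia would favour pathogens, while gamete expression would point to fertilisation. Branch-site tests could show whether selection recurs across the tree, and I'd take the strongest candidates into McDonald–Kreitman tests with population samples, followed by binding assays comparing the species' variants.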